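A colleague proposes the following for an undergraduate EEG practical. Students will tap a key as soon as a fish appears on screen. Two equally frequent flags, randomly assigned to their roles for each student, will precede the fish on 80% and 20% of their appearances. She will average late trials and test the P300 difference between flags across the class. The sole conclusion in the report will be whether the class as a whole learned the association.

Response speed becomes a concern when this difference is read as knowledge apart from performance. In young adults aware of the rule, it can go undetected after matching response times and show up between fast and slow trials, although labs disagree and anyone making that claim should check their own recordings. This report asks only whether the class learned. With equally frequent, randomly assigned flags, a reliable difference demonstrates learning whether it reflects knowing the rule or using it. A null would not exclude learning. Run the subtraction as proposed.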